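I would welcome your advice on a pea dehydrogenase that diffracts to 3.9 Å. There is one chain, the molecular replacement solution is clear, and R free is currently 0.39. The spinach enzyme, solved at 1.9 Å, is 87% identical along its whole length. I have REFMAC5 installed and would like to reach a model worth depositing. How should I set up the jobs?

A quick job with every aid switched on would probably leave R free needlessly high. Riding hydrogens bring no extra parameters, yet at this resolution expect them to add roughly half a point, so specify MAKE HYDROGEN NO. This effect is unexplained, and a duplicate job with hydrogens will test it on your installation. Retain automatic weighting, which usually beats a low fixed weight. Then separate the restraints. Spend 40 cycles on ProSMART restraints from spinach to draw the model into shape, followed by 20 on jelly-body restraints alone, at sigma 0.01, to let it follow your data.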